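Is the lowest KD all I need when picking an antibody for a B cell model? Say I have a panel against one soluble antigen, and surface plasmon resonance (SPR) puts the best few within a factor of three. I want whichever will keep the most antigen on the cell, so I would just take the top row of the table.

Those numbers come from purified antibody, usually IgG, binding antigen on a chip under flowing buffer. Measuring a B cell receptor changes the surroundings, the assay conditions and often the isotype, and the order can change too. A clone about twofold behind by SPR can hold antigen roughly tenfold longer on cells. This is established for one pair of nanomolar anti-insulin clones sharing a heavy chain on immature mouse B cells, so for other panels it is a reason to check.

Let SPR remove the clearly weak binders. Your best bet for the rest is to express them as membrane immunoglobulin, include a nonbinding control, and gate on equal receptor staining with a noncrosslinking Fab.

Measure occupancy by titrating singly biotinylated antigen on ice and dividing background-corrected signal by the saturated value. Measure retention by adding excess unlabeled antigen to loaded cells and fitting the exponential fall toward background. If animals come next, confirm the order at 37 °C with the host's antigen. Pick the clone that loads well and lets go slowly, whichever row it occupies.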